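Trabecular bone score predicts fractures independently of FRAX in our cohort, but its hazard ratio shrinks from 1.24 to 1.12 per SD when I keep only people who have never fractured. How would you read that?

My first reading is that part of TBS's effect in the full cohort reflects fracture burden. FRAX counts previous fracture only as yes or no, while people with multiple or vertebral fractures tend to have both lower TBS and higher risk. Removing them removes that contribution, so 1.12 is the more relevant estimate for primary prevention: modest, and mainly useful near a treatment threshold.

The shrinkage could also be chance, because you have dropped many of the events. The two estimates share participants, so test the difference by fitting a TBS by previous fracture interaction in the full cohort. Losing significance in the subgroup would not itself show a difference.

Check the scaling too. If you restandardized TBS within the subgroup, a smaller SD lowers the hazard ratio, though probably not by this much. Use the full cohort's SD throughout, and adjust for age and BMI, since the groups probably differ and abdominal soft tissue affects TBS.

The most telling analysis is to add fracture number, site and vertebral fracture assessment results among those who have fractured. If their TBS hazard ratio falls toward 1.12, burden explains the gap. If it holds, TBS may really be more informative in that group. Without those details, report both strata with confidence intervals and the interaction, leaving the mechanism open.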